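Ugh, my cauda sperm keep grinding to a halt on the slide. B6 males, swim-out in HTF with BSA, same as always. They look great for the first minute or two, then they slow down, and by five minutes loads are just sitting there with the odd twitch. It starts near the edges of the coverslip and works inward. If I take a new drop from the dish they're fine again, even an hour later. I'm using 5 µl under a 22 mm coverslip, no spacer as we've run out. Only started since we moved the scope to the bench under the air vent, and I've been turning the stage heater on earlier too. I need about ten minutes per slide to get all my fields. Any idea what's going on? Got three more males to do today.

Your slides are almost certainly drying out. The vent and warmer stage speed up evaporation, so the medium turns salty from the edges inward. Also, 5 µl under a 22 mm square coverslip is only about 10 µm deep, which is already tight for mouse sperm, and the coverslip presses down further as it dries. Fresh drops recover, so your sperm and dish are fine.

Here is what I'd do today:

1. Make spacers from two strips of double-sided tape (roughly 80 to 100 µm) or Parafilm (about 130 µm). Set them 10 mm apart, add the coverslip and fill the channel with 20 to 30 µl through a wide-bore tip.
2. Seal the open edges with embryo-grade mineral oil or Vaseline. This also slows CO2 loss, which turns HTF alkaline and may be contributing. Avoid nail varnish, as the solvents harm sperm.
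3. Block the draught with a cardboard screen, or move the scope back.
4. Check that a slide on the stage actually sits at 37°C. Switching on early is good practice, provided the heater isn't running hot.

Before killing the next male, use leftover sperm if you have any to compare the same area at zero, five and ten minutes. Otherwise, test with the first drop from his dish. If motility holds, carry on. If the sealed chamber slows everywhere at once, suspect overheating first, then pH, for which HEPES-buffered HTF with BSA is the fix. If tails keep beating but heads are stuck, precoat the glass with BSA.

If you're still losing them, load a fresh slide every two minutes and spread your fields across several, keeping the dish in the incubator and the time since swim-out similar between males.

Use the same setup for all three and note the change, because depth affects swimming. You may need to dilute more in the deeper chamber, and I'd distrust the late fields from the slides that dried.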